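Ten days after a mouse receives a viral vaccine carrying a tumor self-antigen, its killer T cells may barely register in an assay. By a month the response can be clear, possibly because rare precursors need time to multiply. Screening at the antiviral peak can therefore reject a useful antigen.

Similarly, three rounds of phage selection may reveal no sugar-binding proteins where eight would succeed, since each round enriches them only modestly, perhaps owing to weak binding. Both procedures take their stopping rule from vigorous performers and apply it to gradual ones.

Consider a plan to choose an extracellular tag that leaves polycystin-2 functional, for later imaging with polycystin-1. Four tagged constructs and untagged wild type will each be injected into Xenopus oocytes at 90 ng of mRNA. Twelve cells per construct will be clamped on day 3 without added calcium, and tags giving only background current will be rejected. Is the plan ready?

Rejection here rests on a standard deadline, which eliminates the slow together with the broken. The constructs are the candidate antigens, and day 3 is the antiviral peak. Because even unmodified polycystin-2 gives no detectable current at days 3–5, harmless tags would be discarded. The silent untagged control would expose a problem, but might be blamed on bad mRNA.

The plan needs a later endpoint. Retain 90 ng, culture spare oocytes, and decide on day 7, when wild type alone can give measurable current. Judge the tags only once the untagged channel clearly exceeds water controls of matching age. Keep them in the wild-type background, because the gain-of-function alternative, F604P, can lose inward current with polycystin-1 where wild type gains it.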